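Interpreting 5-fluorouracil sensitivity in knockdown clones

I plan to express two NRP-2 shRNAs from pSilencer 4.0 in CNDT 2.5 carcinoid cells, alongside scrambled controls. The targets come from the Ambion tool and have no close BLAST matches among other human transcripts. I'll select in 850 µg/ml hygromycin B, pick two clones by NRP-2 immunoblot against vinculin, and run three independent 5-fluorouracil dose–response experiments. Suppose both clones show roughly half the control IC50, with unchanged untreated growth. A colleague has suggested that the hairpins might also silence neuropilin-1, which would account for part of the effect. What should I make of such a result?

I'll start with the hairpin, which is processed into a guide of roughly 21 nucleotides and loaded into Argonaute. To cleave neuropilin-1 mRNA, that guide needs nearly continuous complementarity. The neuropilins are related, but their proteins are only about 45% identical, and what matters is the particular stretch targeted. Neuropilin-1 was among the transcripts searched, and neither target has a close match, so direct cleavage is unlikely.

A guide could still repress through a short seed match in a 3′ untranslated region, which BLAST would miss. That repression is usually modest, though, and being a paralogue confers little special susceptibility. To explain my result, two different guides would each have to lower neuropilin-1 enough to shift drug sensitivity, which would be quite a coincidence.

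Next comes the step from cells to IC50. A clone can have its own drug sensitivity, but two independent clones, one per hairpin, shifting by the same amount makes that less likely. Scrambled controls taken through the same selection cover the vector and hygromycin. Slower division could distort the response to 5-fluorouracil, but untreated growth is unchanged.

I'd read the result as NRP-2 knockdown making CNDT 2.5 cells about twice as sensitive to 5-fluorouracil, provided the two clones do represent both hairpins. I have no reason to assign part of the effect to neuropilin-1 silencing. Probing the existing lysates for neuropilin-1 would answer my colleague cheaply, and I'd expect it to be essentially unchanged.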